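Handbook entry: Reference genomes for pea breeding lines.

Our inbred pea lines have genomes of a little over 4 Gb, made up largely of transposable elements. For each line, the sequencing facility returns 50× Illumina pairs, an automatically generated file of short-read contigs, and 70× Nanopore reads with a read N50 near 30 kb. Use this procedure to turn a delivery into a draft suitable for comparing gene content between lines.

Assemble the Nanopore reads directly. In a genome this repetitive, short-read contigs need screening by depth and length when they will anchor sparse, noisy long reads in DBG2OLC, because collapsed repeats then suggest false overlaps. That applies at around 10× long-read coverage. Our deliveries contain 70×, enough for the long reads to be assembled on their own, so there are no anchors to screen.

1. Confirm yield, read lengths and quality against the delivery report, and trim adapters from both libraries. This catches incomplete transfers before they waste computing time.

2. Estimate genome size from the Illumina k-mer spectrum. You will need an independent figure against which to judge assembly length.

3. Run a long-read assembler such as Flye, choosing the input mode that matches the chemistry and basecaller. The mode tells the program how much error to expect. Leave the facility's contig file as delivered, since the assembler does not use it.

4. Polish with the Nanopore reads, using a model suited to the basecaller. Long reads can be placed in many repeats where short reads are ambiguous.

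5. Polish with the Illumina reads, and keep the changes if k-mer-based accuracy improves. Small residual insertions and deletions can shift reading frames and make intact genes look broken.

6. Screen for contaminants and set organelle contigs aside. Foreign genes would otherwise appear as differences between lines.

7. Record N50, total length and BUSCO recovery together. Contiguity alone does not reveal missing or duplicated sequence.

8. Align the Illumina pairs to the draft. Expect high proper pairing, one main depth peak and one insert-size peak, and examine suspicious regions in the long-read alignments, since they may be collapsed or misjoined.

9. Mask repeats and annotate every line with the same software versions, so that differences in processing are not mistaken for biology.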